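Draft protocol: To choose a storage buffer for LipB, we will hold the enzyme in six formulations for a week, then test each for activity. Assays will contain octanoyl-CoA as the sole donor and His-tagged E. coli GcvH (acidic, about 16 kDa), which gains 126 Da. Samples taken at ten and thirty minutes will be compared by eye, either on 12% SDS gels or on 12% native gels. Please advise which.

Comments: A reviewer might fear confusing GcvH with acyl carrier protein, but your CoA donor keeps that protein out of the assay.

The relevant detail is that the acceptor is both small and acidic. Poor SDS binding makes such proteins unreliable followers of the molecular weight scale. Rejecting SDS because GcvH gains so little would leave you ranking buffers from the less distinct pair of bands.

Use the SDS gels, where octanoylated GcvH runs visibly below apo-GcvH. The mechanism is unsettled, but the separation is better than on 12% native gels.

1. Quench each sample in SDS loading buffer to 1× final, and store at −20 °C.
2. Set the load and run length so that mixed apo protein and endpoint product resolve cleanly.
3. Run the samples with apo and no-enzyme controls.
4. Read the lower GcvH band as product, and favour formulations in which it builds up soonest.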